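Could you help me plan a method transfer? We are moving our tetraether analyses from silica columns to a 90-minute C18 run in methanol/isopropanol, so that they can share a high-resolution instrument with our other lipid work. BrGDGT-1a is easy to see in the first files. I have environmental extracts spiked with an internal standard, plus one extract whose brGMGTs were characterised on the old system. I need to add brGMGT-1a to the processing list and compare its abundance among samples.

Plan around brGMGT-1a eluting only slightly later than brGDGT-1a. Reversing the silica order, or copying the early elution of bridged isoprenoids on C18, would send you to the wrong side of that peak.

1. Inject the characterised extract and mark brGDGT-1a at m/z 1022.010.
2. Plot m/z 1019.994 with a tolerance near 3 ppm. Examine the following minute first, expecting two maxima at around +0.4 and +0.7 minutes, and then survey the whole run.
3. Fragment every candidate. Suppressed loss of a whole alkyl chain supports the bridge, while easy loss points to an unbridged lipid such as the isomeric brGDGT-1b. Position and mass alone cannot decide this.
4. Check the distribution against your silica data, and set the processing window from your measured times. The suggested spacing comes from just one gradient, and yours may split the peaks differently.
5. Add both verified peaks across their H⁺, NH₄⁺ and Na⁺ adducts, and normalise to the standard. Use these values between samples, without assigning either peak to a particular silica isomer.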